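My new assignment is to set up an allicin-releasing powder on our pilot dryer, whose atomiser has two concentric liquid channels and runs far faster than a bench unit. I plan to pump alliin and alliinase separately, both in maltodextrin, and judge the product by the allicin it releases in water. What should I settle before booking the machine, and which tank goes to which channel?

An allicin reading comes from whatever alliin survives drying and then meets active enzyme in the test solution. I therefore have two ingredients to preserve, although my instinct is to think only of the protein and bury it in the core.

That instinct is costly with a three-fluid nozzle at 2.5 mL/min per feed. In maltodextrin, enzyme outside reaches theoretical yield, while enzyme inside gives over a fifth less. Fresh enzyme cannot close the gap, because what is lacking is usable alliin. Whether the ranking carries over to our larger dryer is unsettled, but it gives me my starting point.

I'll use 3% w/w maltodextrin, alliin at 2% of carrier mass and a tenth as much enzyme as alliin. I'll match the flows and aim for a 120 °C inlet, with the outlet at 50 °C or below.

To check the transfer, I'll dissolve a sample, wait an hour and look for 0.46 mg allicin per mg alliin. The alliin tank goes on the inner line and the alliinase tank on the outer.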